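Seeing blistered membranes on BeHAPe cells, a human line used for electrical recording, you might decide that the culture was sick all along. In fact, fresh medium and vigorous pipetting provoke the blisters, probably because an accidental mutation makes the line delicate. More generally, a routine that one cell type tolerates can change the shape of another just before you inspect it.

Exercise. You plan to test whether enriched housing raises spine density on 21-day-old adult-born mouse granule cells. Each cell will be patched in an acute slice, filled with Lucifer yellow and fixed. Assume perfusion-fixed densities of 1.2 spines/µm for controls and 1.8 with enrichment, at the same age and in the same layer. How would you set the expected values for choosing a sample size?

Solution. The reference cells are preserved in place, whereas yours undergo mechanical handling while still able to react. Cutting and patching are the counterparts of pipetting, and spines are the structures at risk, though the mechanism need not be shared. Unlike blisters, missing spines give no visible warning. Using the reference difference unchanged would probably leave you with too few animals.

Do not adjust upwards for bright dye or for the spines that CA1 gains on slicing. Filled immature granule cells can have about 45% lower density, possibly because new spines retract. Multiply both baselines by 0.56, giving about 0.67 and 1.01 spines/µm. The ratio remains 1.5, but the difference falls from 0.60 to 0.34, so calculate power for 0.34. Because the evidence is thin, try factors from 0.4 to 0.75 as well. Then obtain your own factor in a pilot, holding time since slicing, filling duration and fixation constant.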